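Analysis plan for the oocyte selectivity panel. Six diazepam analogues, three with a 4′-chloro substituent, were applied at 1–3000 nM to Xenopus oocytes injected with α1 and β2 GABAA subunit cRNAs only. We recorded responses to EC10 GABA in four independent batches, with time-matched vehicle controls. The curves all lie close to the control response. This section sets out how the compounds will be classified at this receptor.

Report the compounds as showing no detectable modulation under these conditions. Support this with I(GABA + compound) / I(GABA) at each concentration, corrected against the vehicle controls and given with confidence intervals.

A flat curve can mislead when potentiation at the classical benzodiazepine site offsets inhibition elsewhere, especially with 4′-halogenated compounds, and it then needs repeating with flumazenil. That site requires a γ subunit, however, and these oocytes express only α1 and β2. There is no classical-site potentiation for flumazenil to remove, so the ordinary analysis is sufficient.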